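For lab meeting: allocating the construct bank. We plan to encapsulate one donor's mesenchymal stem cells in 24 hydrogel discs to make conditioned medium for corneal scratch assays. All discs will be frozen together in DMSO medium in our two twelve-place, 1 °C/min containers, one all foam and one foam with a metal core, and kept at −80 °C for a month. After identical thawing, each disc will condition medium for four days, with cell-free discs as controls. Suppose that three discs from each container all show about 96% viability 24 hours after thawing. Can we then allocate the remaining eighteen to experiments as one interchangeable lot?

The eighteen discs are interchangeable only if the freezing container makes no difference to the medium they condition. Donor, hydrogel, cryoprotectant, storage and thawing are shared, so none of these should separate the two groups. Cell-free discs account for material leaching from the gel, but cannot reveal differences between cell-laden discs.

Both containers are rated at 1 °C/min, which argues against a gross difference. That rating is nevertheless a nominal rate for a standard load. A metal core changes how heat is distributed among vials, including the latent heat released when ice forms, so the two designs need not give the same thermal history inside a hydrogel. Any such difference would be shared by a whole group of discs.

The viability result shows that neither container leaves many dead cells in the gel at 24 hours. It does not establish equal numbers of living cells, since cells that have disintegrated drop out of the count. More importantly, it does not measure secretion. Mesenchymal stem cells can have intact membranes after thawing while their metabolism and paracrine activity remain altered. Some recovery is likely over four days, but the medium accumulates whatever is released during that recovery, and this is what the scratch assay responds to.

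A container effect may well be small, but these measurements cannot exclude it. If one experimental arm happened to draw mostly from one container, that effect could pass for a treatment effect. Testing secretory equivalence convincingly would consume much of the bank, whereas balancing the allocation costs no discs.

Treating the discs as one lot therefore carries an avoidable risk of confounding. They should be allocated as two blocks of nine, randomising within each so that every comparison draws equally on both containers, and keeping the container identity attached to each disc's medium through the analysis.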